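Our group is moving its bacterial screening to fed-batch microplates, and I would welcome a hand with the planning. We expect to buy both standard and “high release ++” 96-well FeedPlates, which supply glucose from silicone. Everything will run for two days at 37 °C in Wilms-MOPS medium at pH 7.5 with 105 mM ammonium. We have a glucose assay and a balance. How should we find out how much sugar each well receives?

Most people would measure one plate in plain buffer and use that curve everywhere. However, standard plates deliver about half as much measurable glucose into cell-free Wilms-MOPS at your pH and temperature once ammonium exceeds roughly 20 mM. High release ++ plates are nearly indifferent to ammonium, pH and osmolality in that medium, and they start with a larger burst.

Run each type with your complete recipe, using 1 mL per well, no cells and 0.2 g/L sodium azide, a toxic preservative. Shake at 37 °C and assay three separate wells at each of several times over two days. Weigh to correct for evaporation.

Fit glucose mass = rate × time + initial burst. For the standard plate, stay below 13 mg, where release saturates. Its corrections and its burst of about 0.9 mg must stay out of the ++ calculation.

Cell-free delivery is not proven to equal uptake, so confirm glucose limitation in cultures by near-zero residual glucose and a low oxygen transfer plateau after initial growth. Plan each screen from its own plate's line.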